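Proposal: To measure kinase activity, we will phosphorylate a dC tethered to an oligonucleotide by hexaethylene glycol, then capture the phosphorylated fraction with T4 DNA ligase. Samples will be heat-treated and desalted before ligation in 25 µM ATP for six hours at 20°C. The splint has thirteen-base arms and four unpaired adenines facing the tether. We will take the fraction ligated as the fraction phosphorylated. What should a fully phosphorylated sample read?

Review: Most readers will worry about ATP carried over from the kinase reaction, but desalting removes it. What needs attention is that the readout requires a tethered group to find its partner across an intervening segment. If that segment is longer than the tether comfortably reaches and is reluctant to bend, capture becomes slow. The signal then reports the difficulty of meeting as well as the amount of material.

In this assay the tether typically covers about 19 Å, and four stacked bases cover about 26 Å. Adenines probably stay stacked and keep the phosphate from the junction. A fully phosphorylated sample should therefore read only around 20%. Under the proposed interpretation, you would underestimate phosphorylation about fivefold, and might spend weeks optimising a kinase reaction that was already complete.

Please redesign the splint so that its unpaired bases fit the tether or can loop out of the way. Two thymidines match the span and should capture about 90%. Four thymidines would capture about 80%, probably because they bulge aside, and by six bases the advantage of thymidine over adenine is around fortyfold. Nothing here calls for a long spacer, so use two. Start with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. Run a synthetically phosphorylated standard on the two-thymidine splint, and express each sample relative to it.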